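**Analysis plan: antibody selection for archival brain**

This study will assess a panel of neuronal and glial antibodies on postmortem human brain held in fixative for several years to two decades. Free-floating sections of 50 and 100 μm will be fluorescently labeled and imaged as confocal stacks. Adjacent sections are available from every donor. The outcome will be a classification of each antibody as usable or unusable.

Conventional screening judges each antibody after one incubation, which wrongly discards those that have yet to penetrate. We will instead follow any faint or superficial result with one or two additional 72-hour rounds of freshly made primary at its ordinary dilution, omitting retrieval and clearing. Sections of 100 μm will receive three primary rounds and two 2-hour secondary rounds. All sections will first spend 18–24 hours under ultraviolet light so that autofluorescence masks less signal. An antibody will be classed as unusable only if three rounds fail to show the expected morphology throughout the section.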